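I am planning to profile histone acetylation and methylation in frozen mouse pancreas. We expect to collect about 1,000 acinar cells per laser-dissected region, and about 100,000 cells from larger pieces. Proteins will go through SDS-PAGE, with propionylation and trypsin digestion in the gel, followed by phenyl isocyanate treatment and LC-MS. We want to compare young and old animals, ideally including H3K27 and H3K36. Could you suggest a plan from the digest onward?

The most important choice is to give your peptides 5% phenyl isocyanate (PIC) for 90 minutes. Borrowing the 1%, 60-minute conditions from in-solution work would leave an appreciable amount of each gel extract unlabeled, weakening the very peaks you need to compare between ages. The stronger conditions improve conversion, even if they do not always finish it.

Recover the peptides with successive extractions in 50% and 100% acetonitrile, both free of formic acid so that the amines can react in their unprotonated state. Evaporate to below 3 µl, restore to 9 µl with water, and adjust to pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate.

Because of its inhalation toxicity, open PIC only in a fume hood. Just before labeling, dilute 5 µl with 95 µl of acetonitrile. Each 10 µl sample gets 3 µl of this and 90 minutes at 37 °C. Follow with 8 µl of 1% trifluoroacetic acid and a desalting step.

For the LC, use 80% acetonitrile with 0.1% formic acid as solvent B and ramp from 10% to 45% in 50 minutes. You will get better separation of labeled H3 73–83 forms than with a 0–35% ramp. Allow the +119.0371 Da N-terminal PIC modification to vary in the search, because fixing it would hide whatever remains unlabeled.

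Your 1,000-cell regions should reveal most common acetylated and methylated peptides. Full coverage of the peptide bearing H3K27 and H3K36 calls for roughly 100,000 cells, although differences in staining, dissection and extraction could account for part of that gap.

Use the small regions for the general profile, reserve the H3K27 and H3K36 comparison for the larger pieces, and label both sets with fresh 5% PIC for 90 minutes.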